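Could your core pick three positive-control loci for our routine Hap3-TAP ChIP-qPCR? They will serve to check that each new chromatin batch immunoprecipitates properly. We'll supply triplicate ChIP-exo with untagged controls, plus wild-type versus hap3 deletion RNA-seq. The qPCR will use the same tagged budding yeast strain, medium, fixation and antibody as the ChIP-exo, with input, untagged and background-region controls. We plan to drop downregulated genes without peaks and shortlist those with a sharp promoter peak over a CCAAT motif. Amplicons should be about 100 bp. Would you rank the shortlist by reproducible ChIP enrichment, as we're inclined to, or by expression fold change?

These loci have to give a strong, steady signal whenever a chromatin batch immunoprecipitates properly, so that a weak result points to the batch. The useful predictor is whichever existing measurement differs least from that future qPCR.

Expression fold change compares wild-type cells with cells lacking Hap3. Those cells differ in promoter occupancy, but potentially also in respiration, growth and the regulation that follows. Dropping genes without peaks removes many indirect responses, yet even among direct targets, fold change depends on other activators and basal transcription. A modestly occupied promoter can respond dramatically, while a heavily occupied one barely changes.

What separates the ChIP-exo from the planned assay? Carbon source would be a serious concern for the Hap complex, but the medium is the same. Tag accessibility and crosslinking efficiency could reorder loci, but the strain, antibody and fixation also match.

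The main remaining difference is the readout. Exonuclease digestion and library preparation have their own biases, and qPCR measures sheared fragments at lower resolution, so the exact ranking may shift. Would that matter? Three strongly enriched sites will serve whichever comes first, and amplicons of about 100 bp suit sharp peaks in ordinarily sheared chromatin. Normalizing to input accounts for differences in starting template.

Could a strong peak reflect sticky, highly transcribed chromatin, and so pass a failed batch? The untagged ChIP-exo controls address tag-independent recovery, while a sharp promoter peak over CCAAT supports specific binding. Triplicates guard against a lucky library, and the untagged and background-region qPCR controls will expose nonspecific recovery in routine use.

Starting from downregulated genes might omit some well-bound promoters, but that costs little when only three good ones are needed. Nothing here calls for an additional experiment.

We would rank the shortlist by reproducible ChIP enrichment over the untagged control, as you are inclined to, and take the top three.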